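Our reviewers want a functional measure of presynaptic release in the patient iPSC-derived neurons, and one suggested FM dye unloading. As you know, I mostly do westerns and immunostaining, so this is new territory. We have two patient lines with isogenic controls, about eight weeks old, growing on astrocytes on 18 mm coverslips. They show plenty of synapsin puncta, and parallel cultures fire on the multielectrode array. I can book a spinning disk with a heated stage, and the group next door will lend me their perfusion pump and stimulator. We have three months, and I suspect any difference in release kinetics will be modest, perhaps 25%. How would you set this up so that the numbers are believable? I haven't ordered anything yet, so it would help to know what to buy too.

I'd use FM1-43 with field stimulation, and spend the first month on controls, because synapsin puncta and firing don't guarantee robust unloading. Start more cultures now, as you'll want at least three independent differentiations per pair.

Buy FM1-43, a little FM2-10, enough ADVASEP-7 for continuous perfusion, CNQX, APV, tetrodotoxin and Tyrode's ingredients, plus an 18 mm field stimulation chamber with platinum electrodes. Check that the borrowed stimulator can drive it.

Work at a steady 34°C with 10 µM CNQX and 50 µM APV. Load 10 µM FM1-43 with 600 pulses at 10 Hz (1 ms, about 10 V/cm), wait a minute, then wash for ten minutes in low calcium with 1 mM ADVASEP-7. Keep this dye scavenger flowing during imaging, since dye lingering in membranes can slow unloading and blur a modest difference. Restore 2 mM calcium and image every 2 s through a two minute baseline and 1,200 pulses. Finish with high potassium to define background, which matters because astrocytes take up dye. Fit tau, and report the fraction released and proportion of responding puncta.

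The scavenger's benefit is uncertain with this dye and these cells, so pilot with and without it. If the less sticky FM2-10 unloads faster with scavenger than FM1-43 does, improve clearance first.

Include unstimulated runs for bleaching, and show that tetrodotoxin or zero calcium blocks unloading. Run isogenic pairs on the same day, blinded, with around four to six coverslips per line per differentiation, and analyse with differentiation as the replicate. Use pilot variability to check that 25% is detectable.

If unloading is unconvincing by week four, switch to lentiviral synaptophysin-pHluorin. Synaptotagmin-1 luminal antibody uptake would suit your staining skills, but measures recycling with little kinetic information.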